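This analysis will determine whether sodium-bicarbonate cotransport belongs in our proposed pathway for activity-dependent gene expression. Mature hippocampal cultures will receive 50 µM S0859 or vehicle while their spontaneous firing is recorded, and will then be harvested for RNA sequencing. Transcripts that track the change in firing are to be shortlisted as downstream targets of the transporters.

Ordinarily, differences from vehicle would be assigned to transport inhibition, but this treatment also blocks postsynaptic GABA-A responses within minutes. Lost inhibition could change both firing and transcription, misdirecting the whole shortlist.

We will therefore compare embryonic NBCe1-knockout cultures with wild-type littermate cultures, recognising that other isoforms remain. Any lower drug dose will first require recordings of GABA-A agonist responses before and during matched exposure. Drug effects will enter the pathway only if those responses hold and the deletion agrees. The 50 µM arm will be removed.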